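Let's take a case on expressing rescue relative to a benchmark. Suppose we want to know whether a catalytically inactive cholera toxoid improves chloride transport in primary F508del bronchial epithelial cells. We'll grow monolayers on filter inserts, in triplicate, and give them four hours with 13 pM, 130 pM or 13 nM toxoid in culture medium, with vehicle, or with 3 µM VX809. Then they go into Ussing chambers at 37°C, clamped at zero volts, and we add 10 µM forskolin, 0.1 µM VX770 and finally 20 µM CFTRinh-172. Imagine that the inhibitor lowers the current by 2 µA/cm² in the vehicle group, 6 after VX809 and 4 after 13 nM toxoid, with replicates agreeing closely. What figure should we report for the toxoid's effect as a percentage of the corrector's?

I first need to ask what these currents share. Every group receives forskolin and VX770, so the vehicle's 2 µA/cm² represents residual, potentiated F508del activity. It is present in both treated groups, and it won't cancel in a ratio. Dividing 4 by 6 gives 67%, but that method would credit an inert treatment with 33%. I need to subtract it first.

Could the toxoid make the monolayers leaky, an error the VX809 group wouldn't share? At zero volts with symmetrical solutions, a passive leak carries essentially no net current. Even with a chloride gradient, a steady leak drops out of the step caused by CFTRinh-172. To mimic this effect, the leak would have to change by about 2 µA/cm² just as the inhibitor was added, consistently across inserts. That is unlikely after four hours with an inactive toxoid at 13 nM, and the resistance records would reveal serious damage.

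I also wonder about the benchmark. VX809 is usually given for a day or more, so four hours probably yields less than its full correction. That limits how I describe the comparison, but the exposures are matched, and a tripled current provides a clear denominator.

I would report 50%, calculated as (4 − 2)/(6 − 2) × 100. Specifically, 13 nM toxoid produced half the increase in CFTRinh-172-sensitive current over vehicle that 3 µM VX809 produced, with both given for four hours and measured after forskolin and VX770. I'd give the three underlying currents alongside that figure.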